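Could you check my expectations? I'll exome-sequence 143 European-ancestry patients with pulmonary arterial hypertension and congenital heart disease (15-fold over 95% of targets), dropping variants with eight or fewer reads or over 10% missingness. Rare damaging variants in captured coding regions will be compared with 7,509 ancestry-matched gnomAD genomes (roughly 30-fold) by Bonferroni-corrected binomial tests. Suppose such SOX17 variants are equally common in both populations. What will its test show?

The scale is set by the expected number of carriers. Taking a rough, illustrative carrier frequency of one in 1,000 gives about 7.5 among the controls and 0.14 among the patients. Correction across roughly 20,000 genes requires a p-value below about 2.5 × 10⁻⁶, which would take about five patient carriers.

Poor control coverage could lower the reference frequency and create a false excess, and SOX17 is GC-rich. However, 30-fold genome sequencing avoids capture bias and generally covers such sequence more evenly than exomes do. A heterozygote would typically have about fifteen supporting reads, and even at half that depth most would be detected. Losing half the control variants would still leave about four patient carriers needed for significance, against 0.14 expected. Nearly all control variants would have to disappear for one or two patients to produce a hit, which is implausible at this depth.

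The patient exomes are more likely to lose variants through uneven capture and the depth and missingness filters, which would push towards a deficit. False patient calls could push the other way, but several would have to survive filtering in this one small gene, which is unlikely.

The SOX17 test should therefore be non-significant after Bonferroni correction. Most likely there will be no qualifying patient carriers, or occasionally one, consistent with the gnomAD frequency, and the corrected p-value will be at or near 1.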